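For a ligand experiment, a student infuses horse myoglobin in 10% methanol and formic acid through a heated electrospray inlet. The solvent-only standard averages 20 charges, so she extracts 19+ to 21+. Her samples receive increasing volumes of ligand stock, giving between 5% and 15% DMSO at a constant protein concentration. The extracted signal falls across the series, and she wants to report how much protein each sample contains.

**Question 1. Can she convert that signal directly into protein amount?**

A direct conversion could report protein loss where ions have only moved to lower charges. DMSO at these levels can pull the envelope down, by two or three charges around 15%, even though acid has already unfolded the myoglobin. Being slow to evaporate does not make it a dependable supercharger.

**Question 2. How can she find out what happened?**

She should look for growing low-charge peaks in ligand-free controls. Reports conflict, so this check on her own instrument matters. She can merge a constant protein flow with DMSO and diluent streams, stepping their ratio at constant total flow, for about forty one-second steps. She should correct for dilution and transit delay, flush, and repeat the DMSO-free standard to detect carryover.

**Question 3. Which peaks should she use?**

At each DMSO level, she should use the adjacent states with the highest combined intensity and compare samples with the matching control. Near 15%, expect a centre of 0.85–0.9 times 20, or 17–18. Acid releases the heme, so M is 16,951 Da, and M/z + 1.007 gives 998.1 and 942.7.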